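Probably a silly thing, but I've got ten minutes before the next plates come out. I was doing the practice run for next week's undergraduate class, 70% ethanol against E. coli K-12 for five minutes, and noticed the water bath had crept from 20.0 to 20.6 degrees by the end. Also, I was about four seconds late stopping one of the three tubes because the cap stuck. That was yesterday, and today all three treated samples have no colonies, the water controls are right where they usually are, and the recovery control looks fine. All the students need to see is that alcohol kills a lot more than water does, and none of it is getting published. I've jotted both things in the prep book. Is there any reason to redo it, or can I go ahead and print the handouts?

Go ahead and print the handouts. There's no reason to redo it.

Ethanol at 70% kills E. coli in suspension well within a minute, so neither 0.6 degrees nor four extra seconds in five minutes would change the outcome. All three tubes agree, and your controls behaved. Noting both things in the prep book was all they needed.

If the handout has a results table, have the students record empty plates as "below the detection limit" rather than zero, which also saves them trying to take the log of zero.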